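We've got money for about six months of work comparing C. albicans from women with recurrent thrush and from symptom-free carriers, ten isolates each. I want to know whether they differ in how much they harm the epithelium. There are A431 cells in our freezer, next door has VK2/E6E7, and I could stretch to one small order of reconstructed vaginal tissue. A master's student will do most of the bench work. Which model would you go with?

I'd use VK2/E6E7, which is vaginal, non-tumour in origin and manageable for a student.

1. Spend the first month testing for mycoplasma, banking cells grown in supplemented keratinocyte serum-free medium, and piloting multiplicities of infection from 0.01 to 1 with several isolates. Infect in serum-free, phenol red-free RPMI-1640, since in DMEM vaginal isolates often filament poorly and can look harmless while SC5314 works. RPMI suits A431, but with VK2 check for healthy uninfected monolayers, hyphae and measurable damage.
2. Measure LDH release at 24 hours for all twenty isolates, blinded, in triplicate on three days. Mix both groups on each plate with SC5314, uninfected and full-lysis controls.
3. Use the reconstructed tissue last, to confirm two or three representative isolates per group.

A431 is cheaper, hardier and established for Candida damage, so switch if VK2 isn't growing reliably by week six. Your n is ten per group, which will only reveal large differences. Freeze spare supernatant for IL-1β and IL-8, because symptoms also depend heavily on inflammation.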